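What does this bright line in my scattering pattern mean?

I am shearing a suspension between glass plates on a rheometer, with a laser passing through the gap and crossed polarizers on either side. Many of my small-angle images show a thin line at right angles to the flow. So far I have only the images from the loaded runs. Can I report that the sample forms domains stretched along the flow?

Best answer: Such a line is usually read as evidence of elongated domains, but the glass or optics can produce it too, even between crossed polarizers. Image the empty cell with unchanged settings at several rotations of the lower plate. One blank can miss the line because each rotation puts different glass in the beam. If it appears, clean and remeasure, then mask any remaining artifact identically in all images before plotting intensity against azimuth. Claim structure only if the line is absent from every blank, survives cleaning and reloading, and responds reproducibly to shear.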